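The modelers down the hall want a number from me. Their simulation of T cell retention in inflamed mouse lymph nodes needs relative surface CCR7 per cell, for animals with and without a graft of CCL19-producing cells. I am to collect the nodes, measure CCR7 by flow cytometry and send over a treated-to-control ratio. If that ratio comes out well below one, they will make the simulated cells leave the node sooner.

Their parameter means receptor abundance, but my antibody only sees accessible receptor. In nodes like these, added CCL19 sits on CCR7 and dims the stain, and a short acid wash removes most of the difference. A raw ratio would build a false receptor loss into every simulation.

So I'll halve each suspension. One half gets 0.2 M acetic acid with NaCl, and 15–60 seconds on ice is my first guess at timing. The method lists 0.5 mM salt where 0.5 M is customary, so I'll settle that from an established stripping protocol. The other half gets neutral buffer with matching handling. Both then go into neutral buffer, through ten minutes of Fc block at room temperature, and into CD4, CD8 and CCR7 staining with isotype controls.

Labs don't all get the same result, so I need to see this in my own pairs. I expect grafted animals to approach controls only after acid. If they do, I'll send both ratios and tell the modelers to use the acid-washed one for surface CCR7.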